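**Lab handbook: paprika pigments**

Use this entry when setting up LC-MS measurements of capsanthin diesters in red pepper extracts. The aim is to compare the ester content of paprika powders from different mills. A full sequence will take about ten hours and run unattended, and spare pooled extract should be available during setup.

Carotenoids usually wait chilled, but cold can depress readings. In goji extracts, zeaxanthin dipalmitate signal declines roughly a tenth hourly at 10 °C while remaining stable at 20 °C. Paprika esters may or may not follow.

1. Split one extract, as concentrated as linearity allows, into sealed amber vials, so their contents match.
2. Hold them cold or at 20 °C for ten hours to mimic a sequence.
3. Alternate several injections without mixing or rewarming, to preserve tray conditions.
4. If cold areas are lower beyond injection scatter, chilling costs signal, so use 20 °C. Otherwise, keep cooling.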